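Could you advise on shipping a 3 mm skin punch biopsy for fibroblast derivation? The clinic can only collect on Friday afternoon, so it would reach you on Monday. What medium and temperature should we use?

Friday collection is fine, as fibroblasts usually grow well from skin held in medium for three days. Send it in sterile culture medium at 2 to 8°C, and make sure it never freezes.

- Use DMEM with 10% FBS and 1% penicillin/streptomycin. RPMI with the same additions also works. Sterile saline is a last resort over a weekend, so get medium to the clinic beforehand.
- Clean the skin with alcohol, let it dry, and take the punch deep enough to include dermis.
- Put it immediately into a sterile 15 mL tube filled almost to the top, so it stays submerged. Tell the clinic explicitly not to use formalin, since that is their routine for biopsies.
- Seal the tube and bag it with absorbent material. Pack it in an insulated box with refrigerated gel packs and padding, with no dry ice.
- Include the sample ID, collection time and consent paperwork, and label it as an exempt human specimen, or UN3373 if infection is suspected.

Book Monday morning delivery with packaging rated for 72 hours, check the Friday pickup cutoff, and send us the tracking number. If a same-day courier is practical, it's even better to keep the tube in the clinic's fridge and send it on Monday, which avoids a weekend in a depot.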